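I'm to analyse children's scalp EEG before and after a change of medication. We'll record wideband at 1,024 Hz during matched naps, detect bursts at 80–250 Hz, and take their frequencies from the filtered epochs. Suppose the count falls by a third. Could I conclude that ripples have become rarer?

I notice that my measurement sees only the frequencies my selection let through. Anything lasting a few cycles spills energy either side of its own frequency, so a large outsider can get in and then look as though it belongs.

My outsiders would be bursts near 70 Hz. They pass for ripples in intracranial EEG, though at the scalp I can only suspect it. If they alone declined, I'd announce a fall in ripples that never occurred.

I therefore can't take detection within the band as proof of frequency within it. I'll return to one unfiltered second around every event and read the Stockwell spectrum at the envelope's maximum. After dealing with mains interference, I'll search from 60 Hz up past the band's top. Out-of-band peaks will get their own count in both sessions, and I'll claim fewer ripples only if the rate of events peaking at 80–250 Hz drops.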